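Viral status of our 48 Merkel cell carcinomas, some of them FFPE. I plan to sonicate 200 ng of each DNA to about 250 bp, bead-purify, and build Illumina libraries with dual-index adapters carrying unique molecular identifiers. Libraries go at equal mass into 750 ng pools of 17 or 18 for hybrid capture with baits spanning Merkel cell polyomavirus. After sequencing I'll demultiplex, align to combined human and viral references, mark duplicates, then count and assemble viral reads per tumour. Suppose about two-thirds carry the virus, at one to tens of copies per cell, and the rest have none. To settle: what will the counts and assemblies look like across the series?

I expect capture to enrich the positives enormously, since even one viral copy per cell supplies thousands of genomes per library. What concerns me is that about six negatives share each pool with a dozen positives, and are amplified with them after capture. Template switching and index hopping can then relabel viral molecules. Combinatorial indexes permit this with one swap, whereas unique dual indexes reject most events, though adapter cross-contamination survives. Even a rough leakage of one in 100,000 from ten million viral reads gives 100 reads, enough for short contigs. Duplicate marking within each sample will not remove them.

FFPE damage could cut recovery tenfold or more, but should usually leave positives well above that background.

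So I expect about 32 tumours with deep coverage and largely complete assemblies, often showing large T truncations, deletions and host junctions. Many of the other 16 will probably show low, nonzero counts and patchy contigs matching their strongest pool-mates, so any-read calling would overstate positivity. I would use unique dual indexes, include virus-free DNA in each pool, and set thresholds per pool. I would check weak samples for molecular identifiers, fragment ends and variants shared with pool-mates, then settle borderline cases by qPCR on the original DNA.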